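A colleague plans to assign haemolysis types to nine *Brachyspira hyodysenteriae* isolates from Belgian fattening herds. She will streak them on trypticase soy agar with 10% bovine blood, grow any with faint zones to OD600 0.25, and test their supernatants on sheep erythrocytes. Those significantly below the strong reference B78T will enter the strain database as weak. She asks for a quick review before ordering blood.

The plan needs one more harvest. Agreement between agar and supernatant will look convincing, but an isolate can be weak in both of these tests and still reach the level of B78T at OD600 0.55. As written, the plan cannot distinguish it from one that stays weak.

She should collect supernatant at 0.55 ± 0.05 as well as 0.25 ± 0.05, taking B78T and a known weak strain to the same densities. Each sheep erythrocyte assay needs fresh broth and 2% Triton-X controls, a reading at 450 nm, and its own comparison with B78T. If blood is short, isolates outside the main European weak subclade can go first, with one member for comparison.

Any match should be followed by twofold dilutions of both supernatants, since it might reflect a saturated assay or a real change in output with growth. A workable database entry is strong, flagged weak/strong, unless the match vanishes at partial lysis. Both readings should be stored. I recommend ordering enough blood for both harvests and going ahead.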